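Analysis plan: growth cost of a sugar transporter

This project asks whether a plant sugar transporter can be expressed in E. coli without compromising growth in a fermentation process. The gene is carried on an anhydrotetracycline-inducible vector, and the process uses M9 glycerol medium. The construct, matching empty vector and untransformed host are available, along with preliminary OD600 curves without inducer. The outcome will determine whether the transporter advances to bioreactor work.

The natural first choice is to induce at inoculation and fit growth rates over the longest possible curve. We will avoid that design because early anhydrotetracycline can impair cells containing an empty vector, even when the untransformed host is unaffected. An uninduced reference would then exaggerate the transporter's cost, and an impaired vector reference could mask it.

Cultures. At least three independent overnight cultures per plasmid will be diluted to OD600 0.05 without inducer. The untransformed host will be run in parallel without antibiotic.

Induction. Each culture will be halved when it reaches OD600 0.5. One half will receive 0.2 µg/mL anhydrotetracycline, and the other will receive solvent. This timing is the principal safeguard.

Measurement. Readings will be taken at the split and at 30-minute intervals for four hours, with samples diluted into the instrument's linear range.

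Acceptance criterion. Analysis will proceed only if treated and untreated empty-vector curves overlap. The chosen density rests on narrow evidence in LB and may not suit M9. Failure will prompt a repeat with reduced or delayed induction, with transporter production confirmed by immunoblot.

Endpoint. Because growth may cease to be exponential, we will use doublings, D = log2(final OD / OD at induction). The final time is fixed in advance at four hours to allow for slow growth on glycerol. Each culture will contribute one value of ΔD = D(induced) − D(uninduced). We will report mean construct ΔD minus mean vector ΔD, with a confidence interval. A negative difference indicates inhibition.

Follow-up. Microscopy will check for filamentation, which makes OD unreliable. Any inhibitory bulky fusion will be reassessed with a small tag. Since the short window favors detection of strong effects, a null result will lead to empty-vector inductions at OD600 0.1, 0.25 and 0.5. We will repeat the assay at the earliest density that leaves vector growth unchanged.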